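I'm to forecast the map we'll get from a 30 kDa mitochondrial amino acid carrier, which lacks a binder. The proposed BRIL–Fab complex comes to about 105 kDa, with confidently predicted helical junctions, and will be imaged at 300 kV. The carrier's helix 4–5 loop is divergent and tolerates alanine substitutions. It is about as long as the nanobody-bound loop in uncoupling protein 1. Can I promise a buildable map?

The mass is tempting, but most of it sits on the far side of a joint. Added weight helps to locate a particle, yet it only fixes the orientation of whatever is rigidly tied to it. Anything hinged gets averaged over its range of movement. Here the Fab supplies the weight and the BRIL junctions are the possible hinge, and a confident prediction doesn't show that they are stiff. My forecast is a well-resolved Fab with a real risk of a carrier too coarse to build, probably through bending. An overall resolution figure could hide that.

I'll make no promise, and propose a loop graft. About 20 residues from the uncoupling protein would replace ours, in register with no linkers, together with the neighbouring residues that brace the epitope. Its nanobody, given a TC-Nb4-like Fab-binding surface, would carry NabFab and the anti-Fab nanobody. At much the same mass, this can reach side-chain detail, although I'm extrapolating from a single carrier. I'll test transport against wild type, confirm that the four components coelute, and base my forecast on pilot density for our own helices.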